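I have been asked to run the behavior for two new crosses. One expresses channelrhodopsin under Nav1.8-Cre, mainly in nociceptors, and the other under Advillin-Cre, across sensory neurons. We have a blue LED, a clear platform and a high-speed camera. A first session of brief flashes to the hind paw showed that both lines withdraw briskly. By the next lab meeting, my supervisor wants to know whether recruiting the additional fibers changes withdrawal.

My first thought is to try more flash intensities, but that leaves the time course of the light untested. An abrupt onset synchronizes afferent firing and can make different lines look alike. Under slowly rising light, one line may withdraw consistently while a mouse of the other responds promptly on one trial and very late on the next. I need both waveforms, and a measure of each animal's scatter.

I will mount the LED and fix the spot size. Starting low, I will find each mouse's 50% threshold with 100 ms pulses, five at each of five intensities, then give three pulses at each of several higher levels.

Next I will program I(t) = Imax × t/T, with T = 15 s. In a pilot I will set Imax so that the faster line withdraws after about 1–2 s, then keep it for both lines. Each mouse gets at least seven fully recorded ramps, counterbalanced with pulses, with the light ending at withdrawal. I will leave at least two minutes between trials. That spacing and the pilot target are only starting points.

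For each waveform I will plot cumulative latencies, marking individual mice. The key ramp comparison uses two numbers per mouse, its median latency and its coefficient of variation (SD/mean). Nonresponses get counted and censored at 15 s, since deleting them would hide the slow tail. Pulse responses get split at the histogram's trough, near 75 ms, with a proportion and latency for each cluster.

I must also check for drift, confirm on video that paws stayed lit during late responses, and give opsin-negative mice the full ramp to exclude heating. I will film licking and guarding, because later withdrawal need not mean less pain. The evidence for ramps is thin, and opsin desensitization could contribute, so I will not promise a difference or a mechanism.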